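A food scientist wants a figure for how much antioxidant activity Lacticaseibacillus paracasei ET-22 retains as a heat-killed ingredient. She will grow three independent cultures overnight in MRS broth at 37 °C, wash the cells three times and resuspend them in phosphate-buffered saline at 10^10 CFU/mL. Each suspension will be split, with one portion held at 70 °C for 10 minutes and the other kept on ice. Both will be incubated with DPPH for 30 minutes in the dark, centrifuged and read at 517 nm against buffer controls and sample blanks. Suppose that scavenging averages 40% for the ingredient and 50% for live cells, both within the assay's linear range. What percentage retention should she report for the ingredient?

The main thing to check is whether 70 °C for 10 minutes leaves enough survivors to inflate the ingredient's reading. At 10^10 CFU/mL, even a five-log kill leaves 10^5 CFU/mL, which would be obvious on a plate. DPPH scavenging, however, depends on the bulk amount of reducing material, and nothing multiplies appreciably during 30 minutes in the alcoholic reagent. If the whole live suspension gives 50%, then 1% survival contributes about 0.5 percentage points, and 0.001% contributes nothing measurable. You would need roughly 10% survival to account for five of your 40 points.

Survival on that scale is unlikely. Lactobacilli form no spores, and their decimal reduction times in buffer at 70 °C are roughly seconds to tens of seconds. A small tube warms through in a minute or two, leaving time for many logs of killing. The suspension is dense, but cells occupy only around 1–2% of its volume, so they offer little thermal protection. Plating would support the description "heat-killed", but a few colonies would not change the figure.

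I also considered whether something other than the cells could set both readings. MRS broth scavenges DPPH, but three washes, each removing roughly 95% or more of the liquid, dilute it by about ten thousandfold. Exhaustion of DPPH could compress the difference, but at least half remains and both readings are in the linear range. Because the portions come from the same suspension and are not washed after heating, they contain equal biomass, and any antioxidants that leak out stay in the assay.

You should report 80% retention, calculated as 40/50 × 100. Work out the ratio for each culture and give the mean and spread, describing it as DPPH scavenging retained after 70 °C for 10 minutes relative to matched unheated cells.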